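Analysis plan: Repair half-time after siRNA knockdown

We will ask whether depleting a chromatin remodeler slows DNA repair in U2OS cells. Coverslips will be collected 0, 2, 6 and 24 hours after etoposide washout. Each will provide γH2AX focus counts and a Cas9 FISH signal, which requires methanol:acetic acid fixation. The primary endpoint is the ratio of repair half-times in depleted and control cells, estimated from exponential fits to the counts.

Only coverslips fixed in methanol and stained with both primary and secondary antibodies before any acid exposure will enter the fits. No crosslinker will be used. Acid applied earlier extracts histones and erases mild damage almost entirely, so late samples would look repaired and half-times too short. Completed staining keeps its focus count, although contrast can weaken, so detection thresholds will come from fully processed samples. Because this preservation is inconsistent across laboratories, we will first confirm that post-FISH counts match methanol-only controls, particularly at late time points.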